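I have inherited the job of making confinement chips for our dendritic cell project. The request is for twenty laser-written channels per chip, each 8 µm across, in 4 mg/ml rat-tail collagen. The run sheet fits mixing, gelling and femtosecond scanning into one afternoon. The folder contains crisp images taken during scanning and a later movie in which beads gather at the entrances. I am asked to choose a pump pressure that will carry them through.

An image taken during scanning shows the space a bubble occupies, which need not survive once the gas leaves. Collagen that has only just gelled closes back in, and ours was a few hours old at most. I suspect those beads had no lumen to enter, so choosing a pressure is premature.

I will cast the next batch on surfaces treated with aminosilane followed by glutaraldehyde, let it set, and keep it wet for about 24 hours before scanning. My power and speed settings will need recalibrating in that older gel at each channel depth.

After writing, I must see the bubbles disappear, even if that takes two hours. Only then will I measure the openings by confocal reflectance and try 0.5 µm fluorescent beads, before any cells go in.

Incomplete crosslinking is the likely cause of closure, but that is unproven, and the minimum wait is unknown. If we need a quicker turnaround, I can write one pattern in gels of several ages and adopt the youngest that reliably stays open and carries beads.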